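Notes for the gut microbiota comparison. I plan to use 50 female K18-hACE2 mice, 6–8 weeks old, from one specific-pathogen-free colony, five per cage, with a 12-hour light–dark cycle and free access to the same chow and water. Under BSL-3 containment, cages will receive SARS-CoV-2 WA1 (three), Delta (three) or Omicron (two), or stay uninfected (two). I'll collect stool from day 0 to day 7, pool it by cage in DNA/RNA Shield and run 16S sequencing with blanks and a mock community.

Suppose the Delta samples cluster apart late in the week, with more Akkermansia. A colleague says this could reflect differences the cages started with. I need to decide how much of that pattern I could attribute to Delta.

Your colleague's mechanism is real, because cage mates share microbes and cages drift apart even within one colony. To explain your result, though, all three Delta cages would have to differ from the other seven in the same direction, and that difference would have to emerge only late in the week. A common colony, chow and water make this fairly unlikely, provided the Delta cages weren't all from one litter group or rack position. Your day 0 samples also test it directly: a starting difference should already be visible, and the uninfected cages show how much drift a week produces.

The subtler version is that only some cages carry Akkermansia and so only those can bloom. That could exaggerate a difference between variants, so check whether it is detectable in the WA1 and Omicron cages too. If it is present across groups and rises mainly with Delta, this explanation has little left to support it.

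I would also consider how the effect arises. K18-hACE2 mice can eat much less and lose substantial weight late in that week, and Akkermansia, which feeds on host mucin, often gains relative abundance when food is scarce. That would still be a consequence of Delta infection, but it could reflect severity rather than anything unique to the variant. Compare it with weight loss, especially in the WA1 cages, and note any animals lost from the pools.

If the Delta cages overlap the others at day 0 and each then moves the same way, you can reasonably attribute most of the late separation to Delta infection, and I think that is the likeliest reading. Estimate the effect as the change from baseline in the three Delta cages minus the change in the two uninfected cages, showing each trajectory. Its size will be imprecise with so few cages. Describe it as a relative enrichment of Akkermansia following Delta infection, and discount it for starting differences only to the extent that day 0 reveals them.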